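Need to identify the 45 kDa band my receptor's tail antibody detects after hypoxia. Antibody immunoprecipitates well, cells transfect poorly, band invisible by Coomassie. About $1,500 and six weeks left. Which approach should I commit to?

Commit to immunoprecipitation and mass spectrometry at a core facility. It needs no transfection, and bands invisible by Coomassie are often identifiable. Ask for a quote now, but a few samples should fit your budget.

Start with 5 to 10 mg of lysate each for hypoxia, normoxia and a hypoxic IgG control. Crosslink the antibody to the beads, since heavy chain runs near 50 kDa. Blot a tenth to confirm recovery, run the rest, and cut out 40 to 50 kDa, keeping full-length receptor out.

Request a semi-tryptic search. Receptor peptides confined to the C-terminal portion support a fragment or short isoform and may reveal its start, while another enriched protein suggests cross-reactivity or a binding partner. An isoform from an internal promoter can give the same peptides as a fragment, so check the gene for downstream first exons. If one fits, test by RT-qPCR whether hypoxia induces it.

Submit by week two, leaving time to scale up or try chymotrypsin if coverage is poor.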